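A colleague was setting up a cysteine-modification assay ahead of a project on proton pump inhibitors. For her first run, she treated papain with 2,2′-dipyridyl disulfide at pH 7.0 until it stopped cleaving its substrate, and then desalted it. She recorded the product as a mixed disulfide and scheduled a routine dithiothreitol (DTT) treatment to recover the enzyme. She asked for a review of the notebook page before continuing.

Her interpretation is sound. Neutral pH raises concern when the modifier is an omeprazole-type drug that has had no acid activation. Cysteine can then become blocked in a form DTT cannot release, probably by bonding to carbon 2 of the benzimidazole. Her reagent has no benzimidazole and reacts by ordinary thiol-disulfide exchange, so that route is unavailable.

She should proceed with 5 mM DTT for 15 minutes, then compare specific activity with that of unmodified papain reduced in the same way. Activity should return, and this run needs no special investigation of the linkage.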